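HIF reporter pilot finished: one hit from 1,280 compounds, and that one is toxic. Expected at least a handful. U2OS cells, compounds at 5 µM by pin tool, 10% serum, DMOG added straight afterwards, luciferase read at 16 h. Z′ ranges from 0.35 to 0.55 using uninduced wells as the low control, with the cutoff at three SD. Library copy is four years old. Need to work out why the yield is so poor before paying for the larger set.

I suspect the cells got less compound than you intended, with assay noise hiding weaker hits. In a bioactive collection, several compounds should lower a 16-hour luciferase signal just by blocking transcription or translation. If yours is a diversity set, though, one hit in 1,280 may be a normal yield.

1. Delivery or the library copy may be poor. Dirty pins or low source volumes cause missed transfers, and old DMSO stocks absorb water and precipitate. Pin a fluorescent dye from matching volumes and compare it with a standard curve, then check about 20 stocks by LC-MS for identity and concentration. Clean and reset the pins or replace the copy accordingly.

2. The cutoff may be too demanding. If most of the noise is in the induced wells, your Z′ means three SD is roughly 40 to 60% inhibition. Inspect plate heat maps, rescore each plate by median and MAD, and retest the top 30 in triplicate. Uninduced controls also tell you nothing about whether a pinned inhibitor would score, so add one to every plate.

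3. The induction may be too strong or too early. Titrate DMOG to about 70 to 80% of maximal signal, give compounds a one to two hour head start, and try reading at 8 hours. Use 1% oxygen if you want compounds that act through oxygen sensing, which DMOG largely bypasses.

4. Serum may be binding the compounds. Try 2% serum and 10 µM, with a viability readout.

The quickest way to separate these is to look up any transcription, translation, HSP90 or topoisomerase I inhibitors in your existing data. Then titrate two as both fresh powder and library stock, each pinned and hand pipetted. If only pipetting works, blame the pins, and if only fresh material works, blame the library. If everything is weak, change the assay conditions.

Rerun the pilot before buying. Should known inhibitors score properly and hits stay rare, the assay is sound and a larger library is justified.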